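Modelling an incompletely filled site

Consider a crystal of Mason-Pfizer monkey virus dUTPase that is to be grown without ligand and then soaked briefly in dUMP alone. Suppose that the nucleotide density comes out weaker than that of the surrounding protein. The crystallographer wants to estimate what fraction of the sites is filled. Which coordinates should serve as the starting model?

The choice follows from the crystal's history. When this enzyme is co-crystallized with α,β-imido-dUTP and caught partly reacted, the standard dUMP pose misses a peak next to the α-phosphorus. The reference must then come from co-crystals aged to completion, whose pose fills it. This crystal, however, never meets the analogue. Its only ligand is added product, so the standard soaked pose applies. Place dUMP from an existing soaked structure, keep its B-factors near those of neighbouring atoms, and refine one occupancy for the whole nucleotide.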